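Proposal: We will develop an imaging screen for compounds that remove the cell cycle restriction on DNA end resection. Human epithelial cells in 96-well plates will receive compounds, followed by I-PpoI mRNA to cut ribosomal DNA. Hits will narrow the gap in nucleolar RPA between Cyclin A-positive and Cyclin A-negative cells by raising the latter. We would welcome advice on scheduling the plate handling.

Review: Your score is a gap between two responses that are still unfolding, and such gaps can shrink unaided. Macrophage subtypes, for instance, differ sharply in their first day's cytokine output, but that burst passes, and later medium can make them seem equivalent.

Your gap closes from below. Nucleolar RPA is largely restricted to S/G2 for the first 2 hours, then appears in G1 from about 4, possibly owing to continual recutting. At 6 hours, even vehicle wells could look unrestricted, and active compounds would be missed.

The screen must therefore read resection early, while it still depends on stage. Pilot vehicle wells at 0, 1, 2, 4 and 6 hours, using inactive nuclease to define background and γH2AX to confirm similar cutting in both groups. Expect to fix screening plates at 2 hours, and stagger transfections so that each gets the same interval. Keep late G1 signal out of the hit score.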